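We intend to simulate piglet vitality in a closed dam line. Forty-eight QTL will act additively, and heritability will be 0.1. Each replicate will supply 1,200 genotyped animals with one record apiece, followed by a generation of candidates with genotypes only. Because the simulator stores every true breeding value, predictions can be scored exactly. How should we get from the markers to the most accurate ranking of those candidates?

Fit a tuned random forest alongside GBLUP, and expect the forest to rank these candidates better.

To see where the choice arises, start with how a record is made. Animal i has breeding value gᵢ = Σⱼ xᵢⱼaⱼ, where x counts alleles and a is the effect at each of the 48 QTL. Its record is yᵢ = μ + gᵢ + eᵢ. At heritability 0.1, the variance of e is nine times that of g.

Because g is a sum, GBLUP looks like the natural estimator. However, it also assumes that all marker effects share one normal distribution, which spreads the signal over many small effects. Additivity does not imply that. Here the signal sits in a few dozen places, and trees probably gain by splitting early on markers near the largest QTL. If so, a sparse linear model such as BayesB might do at least as well.

In pig-like simulations the forest leads at about 50 QTL, and its margin is wider with small reference sets and low heritability, both of which you have. The lead is gone at 100 QTL. The procedure follows from this.

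1. Reserve one replicate for tuning. Choose the number of markers tried per split and the minimum leaf size that best predict its candidates' true values.
2. Freeze those settings, and fit the forest, GBLUP and BayesB to the same reference animals in each of the R remaining replicates.
3. Calculate accuracy as r = cor(g, ĝ) among the candidates.
4. Within each replicate, take d = r(model) − r(GBLUP). Pairing removes variation shared by the models. Report mean d with standard error SD(d)/√R.
5. Calculate the slope b = cov(g, ĝ)/var(ĝ). Expect about one for GBLUP and above one for the forest, whose predictions are compressed. If magnitudes matter, multiply centred forest predictions by the slope from the tuning replicate.

Rank with the forest when its mean gain exceeds sampling error, and take BayesB if it matches that gain.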